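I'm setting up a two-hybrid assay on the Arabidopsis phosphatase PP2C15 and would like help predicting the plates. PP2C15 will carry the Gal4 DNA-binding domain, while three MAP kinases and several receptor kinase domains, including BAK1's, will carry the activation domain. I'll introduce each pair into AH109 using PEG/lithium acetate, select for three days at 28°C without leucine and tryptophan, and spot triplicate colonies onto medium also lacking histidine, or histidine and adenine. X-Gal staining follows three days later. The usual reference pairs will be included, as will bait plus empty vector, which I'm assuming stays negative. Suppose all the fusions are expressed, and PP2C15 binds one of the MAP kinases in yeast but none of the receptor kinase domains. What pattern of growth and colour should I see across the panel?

A cell emerging from PEG and heat shock spends three days needing only leucine and tryptophan, so it survives by keeping both plasmids, whether or not their products bind. Once spotted onto the stricter media, it divides a few times on stored nutrients, then stalls unless an activation domain reaches its reporter promoters.

Could the BAK1 fusion get there alone? It enters the nucleus with an activation domain but has no Gal4 DNA-binding domain, and a kinase domain has no expected affinity for these promoters. It would need to occupy them well enough to sustain days of histidine and adenine synthesis, which is unlikely. Pairing it with empty bait vector would confirm this cheaply. A more ordinary risk is slight HIS3 leakage in AH109, but this should give only a haze matching the empty-vector control, and adenine selection suppresses it.

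A cell containing the binding pair keeps transcribing HIS3, ADE2 and lacZ, so it should still contain β-galactosidase when permeabilized for staining three days later.

All pairs should therefore grow without leucine and tryptophan. Only PP2C15 with its partner MAP kinase, and the positive reference, should grow on both stricter media and stain blue, in all three spots. Before staining they should be cream to white, although weak binding could give slower, pinker growth without adenine. The other two MAP kinases, all receptor kinase domains including BAK1's, bait plus empty vector and the negative reference should show no sustained growth on either reporter medium and no blue colour.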